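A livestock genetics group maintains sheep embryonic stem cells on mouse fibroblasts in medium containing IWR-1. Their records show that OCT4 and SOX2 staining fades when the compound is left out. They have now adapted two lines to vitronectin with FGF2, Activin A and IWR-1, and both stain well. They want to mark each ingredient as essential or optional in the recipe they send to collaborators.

Marker loss reflects both the cells' sensitivity and the signal reaching them. As rough bookkeeping:

WNT drive = cells' own contribution + feeder contribution + added agonist.

IWR-1 protects against excessive drive. The old records suggest that the first two terms together exceed what the cells tolerate, but cannot separate them. Vitronectin removes the second term, so those records cannot justify the label "essential."

Withdrawal on vitronectin tests the first term alone. However, unchanged staining could also mean that the cells have stopped responding, so the third term must be varied too.

This gives four cultures per line: neither compound, 2.5 µM IWR-1, 3 µM of the agonist CHIR99021, and both. Compare growth, OCT4 and SOX2 after four to five passages, with withdrawal on feeders as the positive control.

Among the four, loss only with agonist alone means the cells remain sensitive but need no inhibitor over that period. Loss with neither compound means IWR-1 stays while you look for residual feeders or endogenous WNT.

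Bovine cells can follow the first pattern, although reports are mixed and feeder WNT is inferred. Sheep may differ, so confirm both doses and outcome before labeling the recipe.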